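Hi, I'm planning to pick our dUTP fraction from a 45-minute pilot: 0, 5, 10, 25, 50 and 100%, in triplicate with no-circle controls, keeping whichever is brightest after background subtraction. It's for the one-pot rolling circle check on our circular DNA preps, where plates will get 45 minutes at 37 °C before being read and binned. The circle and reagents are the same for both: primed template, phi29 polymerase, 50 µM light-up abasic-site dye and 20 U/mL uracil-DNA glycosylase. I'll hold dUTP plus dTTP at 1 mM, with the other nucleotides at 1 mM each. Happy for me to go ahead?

The likeliest outcome is a peak at some intermediate fraction, since more uracil gives the glycosylase more sites to create, while heavy substitution may slow synthesis or leave a product that binds the dye less well. What else could make that well brightest? Free dye, reagent fluorescence or synthesis that does not need a circle could all contribute, but those appear in your no-circle controls and are subtracted. Dye responding to ordinary amplified DNA would show in the 0% wells. A changing nucleotide supply or magnesium balance is ruled out because you hold the total constant.

The winner could also just be the fastest starter, which another fraction would overtake after several hours. That would matter if you were using a short pilot to choose conditions for a long incubation. Your plates get the same 45 minutes with the same circle and reagents, though, so whatever balance of synthesis, excision and dye binding wins the pilot is the balance you will actually use. You do not need to separate those contributions to choose well.

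Suppose the high fractions give very little, or the series comes out flat. One worry in a single pot is that the glycosylase destroys the template, but dUTP goes into the growing strand, while the polymerase keeps copying the original circle. The enzyme does not consume free dUTP either. Breaks at abasic sites in the product, or some inhibition by 50 µM dye, could lower the yield, but both would be real properties of the working assay, so the pilot should include them. A plateau at the top would mean several fractions serve about equally well, and the triplicates will show whether small differences exceed the noise. No signal anywhere would be an obvious failure of the reaction, and could hardly trick you into selecting a fraction.

Yes, go ahead as written. Run the six fractions for 45 minutes at 37 °C and keep the one that is brightest after background subtraction.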